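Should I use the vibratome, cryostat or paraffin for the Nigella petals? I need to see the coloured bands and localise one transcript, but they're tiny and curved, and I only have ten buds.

I'd use paraffin, which may give you bands and transcript in the same section. Wax supports tiny, curved organs well and gives the best serial sections, and petal pigments can survive embedding, only washing out during dewaxing and later steps. That may not hold for Nigella, so test it on your first bud. Each bud usually has about eight petals, so you can use several approaches on the same one.

1. Dissect one bud and photograph both faces of each petal with a scale. Keep the petals individually labelled so that, if the colour is lost, you can map the signal back using the lobes, hairs and nectary as landmarks.

2. Fix most of them in fresh 4% paraformaldehyde, with gentle vacuum until they sink, then overnight at 4 °C. Watch for air trapped in the nectary pocket.

3. Dehydrate gradually, leaving out eosin, which could mask the bands. Embed the petals singly, oriented so that the sections cross the bands, and mark their positions so you can find them in the wax.

4. Cut at 8 µm and keep the whole ribbon, since only a few sections will pass squarely through each band. If the bands show in brightfield, photograph every section before dewaxing. Run antisense and sense probes, plus a proven positive if you have one, then photograph the same fields and align them on anatomical landmarks.

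5. Set one or two remaining fresh petals in 5% agarose and cut at 60 to 100 µm on the vibratome, or by hand. Mount in water and photograph immediately to see which cell layers hold the colour, and check that the wax sections agree.

Take that first bud right through before committing the rest. If the others won't wait, photograph, fix and embed them, as blocks keep well at 4 °C. Include some in which the bands are just appearing, because a patterning transcript may be gone by full colour.

The cryostat is the fallback if the colour is absent or smeared in wax and you must have pigment and transcript from the very same section. Cut unfixed tissue in OCT at about 20 µm, photograph it straight away, then fix, hybridise and overlay the images. Expect poorer structure and some pigment bleeding on thawing, and practise on petals from open flowers first.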